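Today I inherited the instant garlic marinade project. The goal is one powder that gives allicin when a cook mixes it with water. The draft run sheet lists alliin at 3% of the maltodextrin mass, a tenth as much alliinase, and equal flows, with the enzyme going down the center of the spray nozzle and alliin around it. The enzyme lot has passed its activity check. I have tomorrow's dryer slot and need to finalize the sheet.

I am swapping those lines so that alliin runs down the center and alliinase surrounds it. Burying the enzyme looks protective, but gentle drying in maltodextrin barely harms it. What I must prevent is conversion in flight. The likely trouble, though nobody has watched it happen, is alliin seeping into a still-wet core full of working enzyme. I would expect the draft layout to forfeit at least a fifth of our allicin. To check on our dryer, I will also run a small batch as drafted and assay both after an hour in water.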